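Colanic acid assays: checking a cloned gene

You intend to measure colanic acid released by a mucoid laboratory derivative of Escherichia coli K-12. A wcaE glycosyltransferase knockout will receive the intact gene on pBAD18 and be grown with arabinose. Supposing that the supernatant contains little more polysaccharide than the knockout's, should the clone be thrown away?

Keep it. Induction hides genuine rescue of secretion by Erwinia amylovora EAMY_2231, and might do so for wcaE. Test glucose-free cultures with zero and 0.2% (w/v) arabinose against the empty-vector knockout.

If induced rescue is weak, grow the parent with gene or empty vector under both conditions. Reduced growth or polysaccharide per cell density with the induced gene, relative to induced vector, shows harm, so the failure cannot condemn your clone. If the uninduced knockout culture reproducibly recovers, accept the clone and assay without inducer.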